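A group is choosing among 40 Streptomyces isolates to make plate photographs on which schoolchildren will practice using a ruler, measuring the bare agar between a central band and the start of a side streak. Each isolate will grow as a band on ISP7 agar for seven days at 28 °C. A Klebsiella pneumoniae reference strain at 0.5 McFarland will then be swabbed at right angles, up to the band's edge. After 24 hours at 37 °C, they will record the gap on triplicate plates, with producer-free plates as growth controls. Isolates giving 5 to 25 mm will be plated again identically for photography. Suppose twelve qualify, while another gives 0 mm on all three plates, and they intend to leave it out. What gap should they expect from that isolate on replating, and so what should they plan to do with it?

Three plates reading 0 mm mean that Klebsiella grew right up to this isolate's band every time. A missed stroke of the swab or a weak inoculum would tend to create bare agar, so neither explains the result. An excessively heavy inoculum could hide slight inhibition, but the suspension was standardized, and twelve other isolates gave usable gaps under the same procedure. The assay can evidently show inhibition when there is enough of it.

The medium could influence which isolates succeed. ISP7 contains tyrosine and is designed to reveal melanin production, and its nutrients will not suit every antibiotic pathway. This isolate might produce something active on another agar or after longer growth. It might already be making a compound that cannot cross the outer membrane of Klebsiella. Those possibilities would matter in a search for antibiotics, but the replating uses the same agar, timing, temperatures and test strain, so any such limitation will be reproduced. Brown pigment could make a streak's edge harder to see, although it is unlikely to have disguised five millimeters of bare agar as growth on three separate plates.

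Could ordinary variation between runs lift the isolate into the useful range? Antibiotic production in Streptomyces does vary with the state of the inoculum, and triplicates plated together do not sample all of that variation. A gap of a millimeter or two on some later plate would therefore be unremarkable. However, nothing in three zeros suggests an isolate hovering near the 5 mm threshold. Even if excluding it were a mistake, the only loss would be one more photograph when twelve isolates already supply suitable material. Further testing would take at least eight days and would add nothing to a lesson in using a ruler.

The group should expect a gap of 0 mm again, or very nearly that, and can be quite confident of it. They should leave the isolate out as intended and replate the twelve qualifying isolates for photography.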